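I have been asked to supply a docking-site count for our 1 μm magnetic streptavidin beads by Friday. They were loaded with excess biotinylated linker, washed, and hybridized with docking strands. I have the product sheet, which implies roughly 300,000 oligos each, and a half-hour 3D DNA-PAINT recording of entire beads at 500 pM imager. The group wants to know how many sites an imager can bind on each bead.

Copying the product sheet could put me a thousandfold too high. Beads made this way may offer only hundreds of usable sites. That expectation rests on one product, so I need my own measurement. I'll join consecutive localizations into events and total them over each bead. Then I'll simulate event totals for a range of site numbers, using our concentration, duration and imager kinetics, and read the curve backward. This accounts for sites visited repeatedly or never. I'll label the counts origami-equivalent, because I'm borrowing the on-rate from origami.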